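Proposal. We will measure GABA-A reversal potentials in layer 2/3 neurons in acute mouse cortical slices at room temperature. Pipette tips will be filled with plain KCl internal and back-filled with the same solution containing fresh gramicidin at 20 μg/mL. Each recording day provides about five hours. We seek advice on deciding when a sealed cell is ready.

Review. Waiting on one cell uses time that could go to another, and a customary allowance becomes wasteful where success reliably comes much sooner. This happens in living cortex with warm, fresh gramicidin at 80 μg/mL, where patches still above 100 MΩ after 10 minutes are reportedly not worth keeping.

An early decision is justified only if good patches open that quickly. The applicants will use cool slices and a quarter of that concentration, and the drug must first diffuse through a drug-free tip. These are the conditions in which slow perforation is normal.

I recommend the standard 30–60 minutes. Follow series resistance with small voltage steps, and begin measurements once it is stable and low enough for the protocol. High resistance at 10 minutes is no reason to discard these cells.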